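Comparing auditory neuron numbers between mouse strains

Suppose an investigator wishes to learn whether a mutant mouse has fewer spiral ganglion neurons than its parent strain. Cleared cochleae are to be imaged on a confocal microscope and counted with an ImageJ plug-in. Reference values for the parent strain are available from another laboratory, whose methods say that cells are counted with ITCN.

Count with the UC Santa Barbara version of ITCN at threshold 0.1, and establish the reference laboratory's version and threshold before comparing. The name alone is insufficient. For cleared, unstained guinea pig cochleae under confocal imaging, this choice approximates manual counts on average, whereas the download lacking a threshold setting yields about 1.6 times the manual figure. Software could thus pass for a strain difference.

Since this performance is not established in mice, verify it with blind manual counts of identical areas, sampling several animals and turns. If the reference values came from the other download, request the images and recount them.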